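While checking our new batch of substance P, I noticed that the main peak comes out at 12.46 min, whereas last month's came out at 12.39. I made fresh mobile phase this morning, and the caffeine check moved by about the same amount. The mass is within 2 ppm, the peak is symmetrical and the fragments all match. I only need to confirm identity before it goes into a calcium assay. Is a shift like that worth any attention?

No. A shift of 0.07 min is ordinary after making fresh mobile phase, and caffeine moving with it points to the system rather than the peptide. With the mass within 2 ppm, matching fragments and a symmetrical peak, identity is confirmed well enough for your assay. Note both retention times and go ahead.

Handling is more likely to affect your calcium results. Substance P oxidises at its methionine and sticks to surfaces when dilute, so freeze single-use aliquots at around 1 mM and make dilutions on the day in low-binding tubes, with 0.1% BSA if the assay allows. If you're comparing potency between batches, correct for net peptide content, since the powder also contains water and counterions.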